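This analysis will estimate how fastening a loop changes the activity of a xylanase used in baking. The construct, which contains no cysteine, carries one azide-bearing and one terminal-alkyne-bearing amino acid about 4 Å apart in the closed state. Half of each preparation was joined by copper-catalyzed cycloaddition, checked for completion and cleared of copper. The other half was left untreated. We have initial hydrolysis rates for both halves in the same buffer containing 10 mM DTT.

The untreated half will serve as the unfastened baseline. Such controls can be locked already when two nearby cysteines form a disulfide that routine DTT fails to open. This construct has no cysteines, and its azide and terminal alkyne react negligibly without catalyst under ordinary assay conditions, so no reductant titration is needed. We will subtract blanks, normalize rates to enzyme concentration, and divide joined by untreated activity within each preparation. We will report the geometric mean ratio with its confidence interval.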